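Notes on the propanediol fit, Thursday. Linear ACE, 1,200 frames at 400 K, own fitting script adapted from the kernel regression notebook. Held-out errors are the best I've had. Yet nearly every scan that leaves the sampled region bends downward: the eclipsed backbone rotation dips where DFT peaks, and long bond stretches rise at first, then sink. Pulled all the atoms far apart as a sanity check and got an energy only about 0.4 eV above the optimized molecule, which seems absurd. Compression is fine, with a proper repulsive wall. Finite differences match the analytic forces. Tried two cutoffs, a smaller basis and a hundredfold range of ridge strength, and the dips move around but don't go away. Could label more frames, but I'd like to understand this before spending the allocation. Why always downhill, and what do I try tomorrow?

My best bet is the energy zero. The kernel notebook probably subtracts the mean training energy. ACE interaction terms vanish for isolated atoms, so that mean becomes your dissociation limit. Thermal potential energy for 33 modes at 400 K is about 0.6 eV, suspiciously near your 0.4, whereas atomization should cost roughly 50 eV. With no deep binding well to climb out of, the model can sag outside the data, even along a torsion with every bond intact, and held-out frames can't reveal it.

Tomorrow, in order:

1. Compare the separated-atom prediction with the training mean. A match all but confirms it. Also look for a fitted intercept or free per-element constants, which fixed composition leaves poorly determined.
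2. Run spin-polarized isolated C, H and O in their ground spin states with the same DFT settings. Subtract their sum over all 13 atoms from each frame, leaving about -4 eV per atom, and refit energies and forces with no intercept, target centring or feature centring.
3. Repeat the scans. Separated atoms will now be right by construction, so the stretches and torsion are the real test. Slightly worse held-out errors are acceptable. Accurate bond dissociation energies would still need training on the fragments.
4. If dips remain, penalize high degree and body order more strongly, or fit on top of a Morse baseline for the bonds.

Only then spend allocation, on perhaps 100 to 200 eclipsed and stretched frames, keeping one scan for testing. The torsion may still need them, since 400 K rarely samples the barrier top.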